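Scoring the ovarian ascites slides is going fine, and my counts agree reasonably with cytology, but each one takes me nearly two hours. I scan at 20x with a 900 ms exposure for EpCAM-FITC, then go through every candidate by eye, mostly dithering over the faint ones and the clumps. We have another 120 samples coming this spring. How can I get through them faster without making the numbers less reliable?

Your best saving is to replace the deliberation with fixed scoring rules and let software sort the candidates. Brighter staining should help too, since 900 ms suggests a weak signal that is making the faint cells hard to call.

1. Set a threshold for faint cells. Measure background-subtracted intensity in negative controls, including a benign effusion with mesothelial cells, and start near their 99.9th percentile. Require an intact nucleus and a membrane pattern. Anything undecided after ten seconds goes into an equivocal category, reported separately.

2. Stop dissecting clumps. Count nuclei in groups of up to four, and record larger clusters as small, medium or large. If you need total cells, estimate them from cluster area, calibrated against a few dozen careful counts.

3. Review a gallery. QuPath, or CellProfiler with Analyst, can detect cells and help you sort them by intensity. Inspect the borderline ones, plus about 5% of the clear positives and negatives.

4. Count less on rich slides. Score systematically spaced fields across the whole deposit until you reach 200 to 400 positives, giving roughly 5 to 7% counting error, then scale by area. Scan sparse or very clumpy slides completely.

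5. Try a brighter stain on spare slides. The same clone in Alexa Fluor 647 avoids much of the green autofluorescence, while an Alexa Fluor 488 secondary boosts signal with your existing filters. If you have spare channels, CD45 and calretinin help exclude leukocytes and mesothelial cells. If you use a secondary, make it specific to your EpCAM antibody's subclass and choose those two from another subclass or species, or it will light them up in the EpCAM channel too.

Before spring, rescore 15 to 20 existing scans blind, including sparse and clumpy ones, and have a colleague score a handful. Aim for differences no larger than your own repeat scoring, with no systematic shift or missed low positives. Any new stain needs its own paired comparison and threshold. Then lock the method for all 120 samples.

If you only have time for one change, try the first two rules together on your next slide, as they need no restaining.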